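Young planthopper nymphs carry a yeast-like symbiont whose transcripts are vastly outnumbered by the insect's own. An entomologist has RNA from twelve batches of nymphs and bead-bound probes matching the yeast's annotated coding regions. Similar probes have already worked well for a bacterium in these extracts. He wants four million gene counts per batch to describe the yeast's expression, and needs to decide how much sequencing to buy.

Of R reads, a fraction m maps to the yeast, and a fraction f of those is countable. Hence R = 4 million/(mf), before duplicates.

Ribosomal RNA so outnumbers messages that modest carryover can flood a eukaryotic capture with multimappers, however clean the bacterial result. Total RNA implies f around 0.2-0.3, lowest for scarce targets, so R approaches 20 million/m. Prior poly(A) selection gives f around 0.5, requiring 8 million/m. He should therefore select before capturing. Not every lab sees this penalty, so he should verify both fractions on his poorest batch, keeping multimappers.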